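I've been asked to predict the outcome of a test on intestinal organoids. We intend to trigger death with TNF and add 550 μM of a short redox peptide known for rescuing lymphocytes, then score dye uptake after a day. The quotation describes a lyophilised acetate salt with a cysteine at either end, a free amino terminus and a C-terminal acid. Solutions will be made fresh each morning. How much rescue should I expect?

Any forecast would rest on another laboratory's compound, so I need to know that ours is the same all the way to its tips. In a very short chain, the ends make up much of the chemistry, yet they are the part most easily lost when a name is abbreviated.

The quotation describes an uncapped peptide. Lymphocyte rescue comes from material with an acetylated N-terminus and an amidated C-terminus, and leaving the ends free can make it severely damaging instead. One plausible explanation is metal-catalysed oxidation that yields peroxide, which fresh solutions wouldn't prevent. The toxicity is poorly characterised even in lymphocytes, so I can't be sure it extends to organoids. My working expectation is nevertheless extra dye uptake and little rescue, which could make us abandon a useful motif.

I'll compare the quotation with the original methods and have both caps added, keeping a little uncapped material for comparison. Each form will go onto unchallenged organoids at 10 to 600 μM for a day, with ATP measured alongside the dye. If there is damage and peroxide causes it, catalase should lessen it. The effective dose varies between systems, so I'll test reduced, capped peptide against TNF across the whole range that leaves roughly 90% viability or above.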